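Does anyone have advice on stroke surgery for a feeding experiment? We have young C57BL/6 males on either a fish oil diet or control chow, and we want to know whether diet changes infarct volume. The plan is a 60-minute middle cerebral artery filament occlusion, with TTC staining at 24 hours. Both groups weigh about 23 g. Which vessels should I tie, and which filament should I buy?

**Best answer:** Most people close the common carotid during occlusion, but in many C57BL/6 mice this also starves the posterior cerebral artery. The extra infarction makes their lesions approximately twice as big, and could swamp your diet effect.

Leave that carotid flowing and go in by the external carotid stump. Tie off the pterygopalatine artery for the hour to curb collateral supply. Buy filaments with about 1.5 mm of coating, which helps keep the posterior artery's opening clear. You need all three changes.

Not every lab sees the same benefit, so look for hippocampal and thalamic damage in practice animals first.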